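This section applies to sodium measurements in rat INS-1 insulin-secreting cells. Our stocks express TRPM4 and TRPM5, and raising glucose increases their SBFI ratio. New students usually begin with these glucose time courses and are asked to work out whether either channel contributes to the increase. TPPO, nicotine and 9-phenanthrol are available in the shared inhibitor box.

1. Make separate knockdowns of each channel your primary test, because inhibitors can change the readout themselves. In gastric HGT-1 cells, 500 μM TPPO alone rivals 3 mM caffeine, and together they give about double the signal, even though caffeine's effect mostly requires TRPM5. Nicotine lowers baseline there, and 9-phenanthrol shares SBFI's spectral range.
2. Include mock and non-targeting groups to expose transfection effects, and verify silencing by qPCR.
3. Give every group basal and high glucose in six wells each, on at least four independent occasions, because signals may be small.
4. Record 340/380 nm ratios at 500 nm emission every five minutes. At 30 minutes, calculate response = R(high)/R(basal) − 1 and inhibition = 1 − response(knockdown)/response(control). Repeatable inhibition supports a contribution.
5. Titrate any inhibitor alone, since TPPO's behavior in HGT-1 may not carry over. Use only a baseline-neutral dose, comparing glucose responses with and without it.
6. Repeat in sodium-free buffer to confirm the signal's source. Measure insulin separately, as secretion may change less.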